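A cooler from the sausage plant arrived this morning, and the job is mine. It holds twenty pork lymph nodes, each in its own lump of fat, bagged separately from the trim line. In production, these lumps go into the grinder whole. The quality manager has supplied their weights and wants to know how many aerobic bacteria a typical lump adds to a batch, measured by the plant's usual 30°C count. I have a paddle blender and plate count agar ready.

Is there any reason to distrust a homogenate here? Node counts mislead when someone uses them to show that bacteria entered the lymphoid tissue, because cells on the capsule and in adjoining vessels also form colonies. Settling that question takes stained sections, scored by compartment, as well as culture.

These lumps are ground whole, though. Fat, vessels, capsule and interior all end up in the sausage, so bacteria from every part belong in the answer. I will do the standard count.

1. I will keep the samples chilled and process them today, with fresh sterile instruments for each. I will leave the fat on and the surface untreated, since removing either source of bacteria would understate what enters the batch.

2. I will confirm each weight and cut the whole lump finely, opening the node. Blending it with nine times its weight of sterile peptone diluent makes the first tenfold dilution.

3. I will prepare further tenfold dilutions and make duplicate pour plates with 1 mL of each. Diluent and agar blanks will reveal any contamination from my materials.

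4. After 72 hours at 30°C, I will read plates that fall within our counting range.

5. Because I plated 1 mL, the mean colony count multiplied by the overall dilution factor gives colony-forming units per gram. Multiplying by the lump's weight gives its total. Samples without growth will be listed as below the detection limit.

6. I will report every value, along with the median and range. I will also give the arithmetic mean, which the manager needs to estimate the combined contribution of many lumps, and point out if a few heavy loads dominate it.

The report will describe the result as the aerobic colony count of node plus surrounding fat. That is exactly the material going into the grinder, and knowing where the bacteria sat within it would not change the number.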